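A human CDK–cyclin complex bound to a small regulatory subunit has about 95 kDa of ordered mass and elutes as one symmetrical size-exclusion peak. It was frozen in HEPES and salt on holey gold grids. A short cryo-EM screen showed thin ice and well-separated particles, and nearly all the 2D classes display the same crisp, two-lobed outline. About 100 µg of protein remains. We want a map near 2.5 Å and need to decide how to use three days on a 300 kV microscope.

Start from what an image contains. Each particle is a projection, which supplies one central plane of the molecule's 3D Fourier transform. Reconstruction needs planes in many directions. One recurring outline suggests preferred orientation, probably because one face sticks to the air–water interface. More movies would remeasure the same plane, leaving the map smeared along the viewing direction.

Now tilt the stage by θ. Because particles rotate freely about the normal to the ice, their planes sweep out everything except a double cone of half-angle 90° − θ. The sampled fraction is therefore cos(90° − θ) = sin θ. At 30° that is only half, while the path through the ice grows by 1/cos θ. It follows that the particles themselves should be reoriented. Detergent often demands several times more protein, so try a peptide first.

1. Obtain the lysine-rich, 21-residue cryo-EM additive peptide resembling the cyclin B1 amino terminus.
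2. Dilute the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. On ice, add any ligand and 200 µM peptide, reserving a peptide-free aliquot. The complex is about 4 µM, so the excess is roughly 50-fold.
4. Apply 4 µL to plasma-cleaned R1.2/1.3 holey gold grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge.
5. Screen at least 500 movies per condition with live 2D classification and 3D refinement. Compare angular distributions and directional resolution, advancing only grids with broad coverage and unstreaked density.
6. Collect at 300 kV with about 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus, allowing tens of thousands of movies.
7. Check whether unexplained density could be peptide, especially in substrate-binding grooves.

The peptide may compete for the interface, but this is unproven and experience is limited, so the control matters. If bias persists, consider trimming flexible domains, then detergent or tilting.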